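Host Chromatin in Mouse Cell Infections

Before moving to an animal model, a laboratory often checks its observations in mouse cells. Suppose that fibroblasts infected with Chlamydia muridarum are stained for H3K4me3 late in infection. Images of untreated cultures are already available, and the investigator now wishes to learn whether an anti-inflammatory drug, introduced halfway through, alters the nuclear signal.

Mix the drug or solvent into each well's existing medium, and leave some infected wells entirely undisturbed. In HeLa cells carrying C. trachomatis, refeeding at 24 hours is enough to weaken later histone hypermethylation. Supplying every treatment in new medium can therefore give a balanced comparison while concealing a diminished phenotype.

Whether mouse cells with C. muridarum behave likewise is uncertain. To find out, give additional wells fresh medium alone and compare them with the undisturbed wells, using uninfected counterparts for each. Interpret the drug's effect after verifying that solvent wells retain the undisturbed signal.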